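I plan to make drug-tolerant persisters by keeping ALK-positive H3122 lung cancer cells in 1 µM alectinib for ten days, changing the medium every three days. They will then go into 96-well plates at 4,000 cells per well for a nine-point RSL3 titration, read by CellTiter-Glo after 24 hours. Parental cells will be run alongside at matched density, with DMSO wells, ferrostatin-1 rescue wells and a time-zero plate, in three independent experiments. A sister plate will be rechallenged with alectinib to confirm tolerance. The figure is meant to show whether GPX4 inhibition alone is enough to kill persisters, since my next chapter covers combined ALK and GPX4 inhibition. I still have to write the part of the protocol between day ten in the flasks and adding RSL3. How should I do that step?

The word "alone" in your figure's claim governs this step. Persisters are commonly replated in the drug that produced them, because tolerance is reversible. But if alectinib stays in your wells, every RSL3 point becomes a combined ALK and GPX4 treatment, and you will have done the next chapter's experiment without answering this one.

Taking it away has a cost, since the cells will begin to recover and may lose their dependence on GPX4. I would expect full reversion to take days to weeks, though signalling can return within hours. That argues against a drug holiday of several days, but I am reasonably confident that a short attachment period and a 24-hour assay will retain much of the persister state. Your rechallenge plate will help you judge that, provided it shares the same handling.

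The opposite worry is carryover. Alectinib is lipophilic, and 1 µM is far above what inhibits ALK, so a single medium change could leave an active amount behind. It binds reversibly, however, and repeated washes followed by some hours in medium containing serum should remove most of it. Replating and cell density can also alter ferroptosis sensitivity, but your matched parental cells largely cover that, while the DMSO and time-zero wells will show whether the persisters are dying from handling. Ferrostatin-1 will tell you whether the additional death is ferroptotic.

So on day ten, rinse the flasks three times, detach the cells gently, spin them down and resuspend them in complete medium without alectinib. Seed 4,000 viable cells per well, treating the parental cells identically. Let them attach overnight for a fixed interval of about 16 hours, then replace the medium to remove any drug they have released. Add RSL3, read the time-zero plate and begin the rechallenge at that same point.

The one check I would add is a phospho-ALK blot on cells washed and replated in parallel, harvested at dosing and compared with persisters kept on drug. Recovery of that signal is what lets you say RSL3 acted alone.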